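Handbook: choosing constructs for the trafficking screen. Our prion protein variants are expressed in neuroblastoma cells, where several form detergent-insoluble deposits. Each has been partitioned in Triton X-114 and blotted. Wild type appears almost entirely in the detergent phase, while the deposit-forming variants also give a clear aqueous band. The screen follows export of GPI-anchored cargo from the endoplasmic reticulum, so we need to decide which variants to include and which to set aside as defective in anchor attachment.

Exclude nothing on these blots. Aggregates probably bury the lipid, making anchored protein look unanchored. Retest first.

1. Mix 120 µL lysate (2% Triton X-114 in PBS) with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Denaturation must precede any separation, or the aqueous material is missed.
2. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114. Warm to 37°C and spin unchilled at 21,000 × g, for 10 minutes each.
3. Remove the aqueous phase thoroughly, because its 0.5 M guanidine can prevent cleavage by phosphatidylinositol-specific phospholipase C (PIPLC).
4. Add 550 µL of 0.1% detergent to the remaining 50 µL and chill until clear. This lowers guanidine to about 0.04 M.
5. Incubate duplicates with and without 8 U PIPLC for 2.5 hours at room temperature, then separate and blot. Detergent partitioning alone does not prove anchoring.
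6. Include variants that PIPLC removes from detergent. Reprobe for an endogenous anchored protein to verify digestion.

These conditions have had little testing, so do not rank constructs by percentage anchored.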